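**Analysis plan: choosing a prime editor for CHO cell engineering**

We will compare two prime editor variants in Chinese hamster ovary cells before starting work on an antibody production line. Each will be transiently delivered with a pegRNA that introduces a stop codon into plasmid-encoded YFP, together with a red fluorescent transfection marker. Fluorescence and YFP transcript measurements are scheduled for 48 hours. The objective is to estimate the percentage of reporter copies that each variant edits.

**Primary endpoint.** Efficiency will come from deep sequencing of the YFP amplicon, using DNA harvested alongside the fluorescence samples. We will divide exact intended-edit reads by all aligned reads and tabulate indels separately. Fluorescence loss is likely to give too high a figure, since a nickase directed to a reporter can depress protein output without writing anything.

**Groups.** Every replicate will include each editor with a non-targeting guide (N), each editor with the pegRNA (P), and the matching H840A nickase, without reverse transcriptase, with that pegRNA (K).

**Secondary endpoints.** From yellow-to-red ratios, we will calculate total loss as 1 − P/N, background as 1 − K/N, and editing-associated loss as roughly 1 − P/K. The last expression is unvalidated and assumes multiplying effects, equal background from nickase and editor, and nonfluorescent edited copies.

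**Interpretation.** Stable transcript levels will not count as evidence against background, which can occur with normal mRNA. Its size in hamster cells cannot be borrowed from human lines, so group K will establish it. Wherever fluorescence and sequencing disagree, sequencing will decide which variant advances.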